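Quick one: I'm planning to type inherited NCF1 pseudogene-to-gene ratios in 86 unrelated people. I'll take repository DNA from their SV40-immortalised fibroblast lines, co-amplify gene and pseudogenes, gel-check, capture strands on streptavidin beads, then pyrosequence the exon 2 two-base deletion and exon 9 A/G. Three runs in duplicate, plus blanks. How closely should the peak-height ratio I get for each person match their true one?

Follow one of these fibroblasts from the donor to your tube. It starts with the inherited pair of chromosome 7s. Then SV40 large T disables p53 and Rb, so it keeps dividing despite broken DNA and faulty mitoses. It often doubles its genome and sheds chromosomes, and at telomere crisis its chromosome ends fuse and break. A few survivors take over the flask, so the repository usually extracts DNA from an aneuploid, largely clonal population.

How much does that matter? NCF1 and its pseudogenes sit close together at 7q11.23, so they generally travel together. If both homologues carry two deletion copies and one intact copy, gaining or losing either leaves 2:1. Only a rearrangement within the cluster would change that, which should be much rarer. But take a donor with one 2:1 homologue and one 1:2 homologue, making 1:1 overall. One extra chromosome gives 5:4 or 4:5, and losing a homologue gives 2:1 or 1:2, a convincing but wrong genotype. The people you most want to find are therefore the vulnerable ones.

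Once extracted, the molecules have an easier time. Nearly identical templates should amplify and bind the beads similarly, provided the primers avoid sequence differences. I'd expect errors of roughly a few percentage points in allele fraction after calibration. However, your six measurements share the same altered template, and exons 2 and 9 move together with the chromosome, so their agreement won't expose the problem.

Expect a close match to each cell line's ratio, but no dependable match to each person's. Most ordinary 2:1 donors should read correctly, while some with unequal haplotypes will fall between classes or into the wrong one. Use blood, saliva or early-passage untransformed cells if possible. Otherwise, check the lines by SNP array for 7q imbalance and loss of heterozygosity, and leave affected donors unassigned.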